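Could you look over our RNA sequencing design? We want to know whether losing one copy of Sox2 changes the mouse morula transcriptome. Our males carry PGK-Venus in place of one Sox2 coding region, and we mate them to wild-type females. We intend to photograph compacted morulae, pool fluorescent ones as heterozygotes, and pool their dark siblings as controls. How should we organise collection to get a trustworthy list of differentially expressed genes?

A knocked-in PGK reporter can become visible only when the embryo starts transcribing the host gene strongly. That means roughly the 8-cell stage at Pou5f1, but the blastocyst stage at Sox2. Your carrier morulae will probably be dark.

The visible fraction is transmission probability multiplied by the fraction of carriers detectable. Here that is 0.5 times nearly zero. You would have almost no fluorescent pool, and about half your controls would be heterozygous, blurring any expression difference.

If the question requires morulae, collect them singly, recover DNA and RNA from each, and assign groups by genotype. If blastocysts will do, plan to sort near embryonic day 4.5.

Before committing libraries, track some individual embryos beside noncarriers and genotype them to find the earliest clean separation. The timing evidence is qualitative, and your cassette may differ in brightness. At collection, confirm that about half are positive, since a shortfall points to carriers among the controls. Also stain spare embryos from both pools for SOX2, which heterozygotes should still make.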